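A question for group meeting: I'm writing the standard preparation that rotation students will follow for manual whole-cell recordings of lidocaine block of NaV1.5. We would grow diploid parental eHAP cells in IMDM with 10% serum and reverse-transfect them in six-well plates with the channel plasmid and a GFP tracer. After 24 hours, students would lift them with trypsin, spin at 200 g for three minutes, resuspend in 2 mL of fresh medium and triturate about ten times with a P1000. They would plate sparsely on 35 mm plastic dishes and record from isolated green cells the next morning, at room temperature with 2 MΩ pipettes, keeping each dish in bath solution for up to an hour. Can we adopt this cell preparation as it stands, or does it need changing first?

The step most likely to affect the channel is trypsinization. Too little leaves clumps, while too much can damage surface proteins and weaken membranes. Here the cells are spun out of the enzyme, returned to medium containing serum and given a night to recover, so a lasting effect on seals or lidocaine block is unlikely. Trituration involves a similar compromise, but ten passes with a P1000 in 2 mL is ordinary handling, as is three minutes at 200 g.

A much shorter interval after plating would leave cells poorly attached, while a much longer one would let these rapidly dividing cells form colonies. Overnight gives attachment with perhaps one division, and sparse plating with selection of isolated cells deals with the resulting pairs. It also puts recording about two days after transfection, within the usual window for transient expression. An occasional green cell without current would cost an attempt but would be obvious.

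Cell size could matter, since very small cells are hard to patch and large ones are harder to clamp quickly. Diploid eHAP cells are larger than their haploid counterparts but still compact, which suits fast sodium currents. Large currents can cause series resistance errors, but 2 MΩ pipettes and room temperature both favor good control, and compensation belongs to the recording protocol. Any native current should be small beside well expressed NaV1.5.

Plastic dishes give good attachment and generally allow GFP to be seen well enough. Lidocaine is water soluble and its block reverses readily, so retention by the dish is a minor concern. An hour in bath solution at room temperature is a normal working limit, and the familiar drift in NaV1.5 inactivation mainly follows time after break-in, which a different preparation would not remove.

The preparation can be adopted as it stands, with fairly high confidence.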